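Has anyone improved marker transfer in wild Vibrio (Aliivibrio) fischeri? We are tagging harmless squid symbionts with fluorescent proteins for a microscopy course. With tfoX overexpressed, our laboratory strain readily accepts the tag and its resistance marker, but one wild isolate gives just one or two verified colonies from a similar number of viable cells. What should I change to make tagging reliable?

The usual first move is to add more DNA or delete the nuclease gene dns. Neither fixes poorly expressed uptake genes. In vibrios these generally need QstR as well as TfoX, and QstR's dependence on quorum sensing can differ within a species.

Start by placing qstR behind tfoX in one inducible operon. Test it against tfoX and empty vector in both strains, using 300 ng of donor with each strain's own 3 kb flanks. Compare resistant colonies per viable cell across replicates on a log scale, reporting zeros as below 1/(cells screened).

Your occasional true colonies are encouraging. Such strains can improve 100-fold, while strong transformers gain little and total failures may stay negative. Support is limited and may not extend to your species, so rely on this comparison.

If tagging stays poor, check dense cultures with a reporter for LitR, your HapR counterpart. A low signal makes luxO deletion worth trying, followed by checks of growth and luminescence. Then measure competence transcripts. Broadly failed induction favors another isolate, while normal induction points toward Dns.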